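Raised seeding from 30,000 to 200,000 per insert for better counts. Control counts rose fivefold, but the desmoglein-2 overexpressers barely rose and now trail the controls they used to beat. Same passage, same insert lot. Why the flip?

Most likely the overexpressers are now sticking to each other. Desmoglein-2 is a desmosomal cadherin, and 200,000 cells cover a 24-well insert even before they spread. At 30,000, more cells meet a pore as individuals and can show their advantage. Crowded together, they can form a cohesive sheet that holds them on top. Your controls rose nearly in proportion to seeding, which argues against a general shortage of pores or attractant.

They may also be clumping in the more concentrated suspension before they land. Check a drop under the microscope, and if so, pass both lines through a 40 µm strainer, recount and seed immediately. Straining won't stop them reaggregating on a crowded membrane.

To test it, run both lines at 30,000, 60,000, 100,000 and 200,000 on one plate, fix them together, and stain a spare insert of each at both extremes without swabbing. Sheets or islands on top, with the fraction migrating falling as density rises, would support adhesion. If the underside is packed instead, you are undercounting and need a shorter incubation. A hanging drop aggregation assay would check stickiness independently.

For routine work, go back to 20,000 to 30,000 and fix early, while both lines are still mostly single cells. Improve the counts by imaging the whole membrane or adding inserts. Sparse seeding gives the better estimate of individual motility. Keep a dense condition alongside, though, and analyze it separately, because a reproducible density-dependent reversal is a result worth reporting.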